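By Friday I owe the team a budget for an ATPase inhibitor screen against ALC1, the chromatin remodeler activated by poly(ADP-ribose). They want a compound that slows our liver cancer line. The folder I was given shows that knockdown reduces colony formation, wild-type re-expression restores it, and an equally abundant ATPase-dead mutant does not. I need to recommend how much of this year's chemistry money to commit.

The spending assumes that growth needs ATP hydrolysis, and only one mutant supports that. Its substitution could also distort the protein or change its partners. If growth depends on binding alone, we could develop an excellent inhibitor that leaves colonies untouched.

I'll first fund inactivation by another route. Single substitutions at poly(ADP-ribose) contacts in the macrodomain take priority, since another ATPase-site mutant could repeat the original defect. I'll add a fragment lacking the motor with its interaction regions whole. After knockdown through the untranslated region, we'll match expression and compare colony rescue with each variant's measured, activator-stimulated ATPase activity.

One verified inactive rescuer would outweigh the failing mutant and turn me toward degrading the protein or blocking an interaction. Because a macrodomain mutant may retain basal activity, I'd check that closely and seek fragment rescue in knockout cells before redirecting money. If every route fails, the screen becomes a better bet, though still unproven. Friday's recommendation will be to hold the main commitment until we have those results.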